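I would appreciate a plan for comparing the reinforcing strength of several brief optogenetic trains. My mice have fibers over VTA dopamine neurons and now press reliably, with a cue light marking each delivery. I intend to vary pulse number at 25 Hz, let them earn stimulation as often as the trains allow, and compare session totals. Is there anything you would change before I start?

Those totals build up because each train briefly energizes the next press. With stimulation always on offer, even a weak train can keep that cycle at full speed, so different trains yield similar totals. A short gap exposes which ones can carry responding further.

1. Remove the cue light, since it can maintain pressing itself.
2. Add a 1 s lockout beginning when the train ends. This is the essential change. Record presses during trains and lockouts separately, without rewarding them.
3. With one pulse number per session, run 10-minute blocks at 0, 1, 3, 10 and 0 s, using the last to check for fatigue.
4. Analyze square-rooted presses from the second half of each block for a within-mouse interaction between pulse number and lockout.

Treat your first sessions as calibration, because findings are mixed. Some mice largely quit at 3 s, while rats can continue at 20 s. Raise the wait if nothing drops and lower it if everything does. Explore ratios of 5–10 as well. They can resolve frequency differences in rats, though perhaps not durations, and 15 can stop mice responding.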